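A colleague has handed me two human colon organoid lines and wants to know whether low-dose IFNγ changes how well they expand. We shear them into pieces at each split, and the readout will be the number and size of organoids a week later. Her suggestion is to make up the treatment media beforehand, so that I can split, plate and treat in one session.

These counts will come from pieces that survive shearing. In mouse intestinal organoids, even 0.25 ng/mL IFNγ impairs establishment when given immediately, but not after 90 minutes. Treating at plating could therefore mimic growth inhibition, which vehicle wells cannot correct. I'll start cytokine-free, dose after 24 hours, and stop four days later, since five can deplete stem cells. Human timing needs its own check, so I'll pilot immediate and delayed dosing, each with vehicle, scoring viable organoids per fragment seeded. If delayed dosing also causes loss, I'll wait longer or dose lower.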